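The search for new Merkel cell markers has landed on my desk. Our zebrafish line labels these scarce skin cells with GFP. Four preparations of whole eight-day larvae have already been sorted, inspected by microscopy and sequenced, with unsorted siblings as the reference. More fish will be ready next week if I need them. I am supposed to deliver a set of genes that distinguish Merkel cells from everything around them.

Whole larvae means the gut and pancreas went into the tube. Their cells might autofluoresce or express a little reporter, and neither microscopy nor replication would exclude them.

Could so few cells matter? A gene confined to one cell type shows enrichment of roughly (s·x + b)/(r·x + b). Here s is that type's share of sorted RNA, r is its share of reference RNA, x is expression in that type, and b is my pseudocount. Digestive enzymes have huge x and get almost the full s/r. If s were 6% and r were 0.2%, that would be 30-fold. A scarce Merkel transcript gets pulled towards one, so the top of my table could be mostly pancreas.

I will use next week's fish for two checks. Both are logical but unproven, so I will see whether any changes actually lower the enzyme signal.

First, I will put GFP-negative siblings through our gate and divide their positive-event rate by that of the transgenics. This estimates the autofluorescent fraction, and an appreciable value calls for a tighter gate.

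Second, I will image the viscera for dim GFP and test a small sort for elastase, trypsin and chymotrypsinogen by qPCR. Enrichment would mean removing the viscera or adding a second label.

The remaining work matters most. Third, I will write a tissue of origin beside each leading gene, marking blocks from one organ as suspect, together with anything that tracks them across preparations.

Fourth, I will let the ranks of known Merkel-restricted markers set my search depth, however low they lie. Broadly expressed genes may be present in Merkel cells without looking enriched.

Fifth, I will test candidates throughout that range by whole-mount in situ hybridization, as qPCR on sorted material cannot reveal their source. Perhaps only a minority will prove specific. Stress-like candidates get checked before I discard them.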